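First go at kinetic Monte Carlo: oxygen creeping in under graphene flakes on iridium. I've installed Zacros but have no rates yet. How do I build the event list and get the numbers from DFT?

Start small, with a lattice of fcc hollows labelled bare, edge and covered. Include dissociative O2 adsorption on bare iridium, bare hopping, edge crossing and covered hopping, all reversible.

Use dispersion-corrected DFT and climbing-image NEB with about five images per hop. Small cells can approximate different moiré regions, while edge crossing needs a graphene ribbon. If the sheet slides out of the intended registry, barriers can shift, so repeat with carbon x and y fixed and z free, and try each rate set separately. Calculate oxygen pair repulsions and several coverages, since entry gets easier once graphene lifts.

Begin with hopping prefactors of 10^13 per second, and get adsorption from gas flux, site area and sticking probability. Energies go in energetics_input.dat and events in mechanism_input.dat.

Test bare iridium first, then add the flake. Fast hops will swamp the run, so slow them artificially and check that the oxygen front's speed is unchanged.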